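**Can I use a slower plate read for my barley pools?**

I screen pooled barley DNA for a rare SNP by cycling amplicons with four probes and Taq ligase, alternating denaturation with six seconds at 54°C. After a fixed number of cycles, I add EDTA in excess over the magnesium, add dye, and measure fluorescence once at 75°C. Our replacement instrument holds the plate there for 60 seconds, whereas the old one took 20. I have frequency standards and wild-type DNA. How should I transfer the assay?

**Best answer**

The detail that matters is that your EDTA goes in before the plate is read. Taq ligase needs magnesium, so joining has stopped by then. Use the 60-second read and recalibrate as you would for any new instrument.

Read time is a concern in real-time ligase chain reaction, where every cycle includes a hot hold with active enzyme. Probes appear to be joined falsely during that hold, even above their predicted melting temperatures, and later cycles amplify the mistakes. Your read has neither working ligase nor any cycles after it, so shortening it would prevent no false ligation.

Transfer the assay as follows.

1. Keep your probes, template input and cycling programme. Assemble reactions cold, and stop all wells promptly with the same amount of EDTA.
2. Run a melt curve on stopped positive and no-ligase reactions in the new instrument. Confirm that unligated probe pairs have melted at 75°C while the product stays double-stranded. Use the final mixture, because removing free magnesium lowers melting temperatures.
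3. Set the gain, if it is adjustable, so that your highest standard does not saturate the detector.
4. Run replicate frequency standards, no-template controls and about 25 wild-type reactions. Fit fluorescence against frequency over the range where the response has not levelled off.
5. Calculate the wild-type mean and standard deviation. Convert the mean plus three standard deviations through your curve for the detection limit, and the mean plus ten for the quantification limit.
6. Take known genomic mixtures through the whole procedure. Estimated against true log frequency should have a slope near one and an intercept near zero.

If those limits cover the frequencies you care about, carry on screening, with standards on every plate. Do not reuse the old calibration, since fluorescence units differ between instruments.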